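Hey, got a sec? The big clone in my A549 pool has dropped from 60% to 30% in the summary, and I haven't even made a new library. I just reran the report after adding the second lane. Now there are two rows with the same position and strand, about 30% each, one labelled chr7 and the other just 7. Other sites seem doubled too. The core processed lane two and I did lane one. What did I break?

Nothing's wrong with your library, and the clone is almost certainly still at 60%. The two lanes use different chromosome names, UCSC-style chr7 and Ensembl-style 7, so the report treats each site as two and splits its counts. You can confirm it by checking that all the chr7 reads come from one lane and all the plain 7 reads from the other.

Check the BAM headers or ask the core which reference they used. Identical positions strongly suggest the same build, so you can convert the names to one style in the per-lane files and rerun the merge. Watch out for chrM versus MT and the unplaced scaffolds, which need more than a prefix change.

The cleanest fix is to get the core's FASTQs and run both lanes together through your pipeline, which also removes any differences in filtering. If you count UMIs or unique shear points, deduplicate across both lanes rather than adding the rows, because the same library molecules will turn up in each.

You should end up with one row near 60%. Regenerate any site counts and diversity scores too, since the split made the pool look more diverse than it is.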